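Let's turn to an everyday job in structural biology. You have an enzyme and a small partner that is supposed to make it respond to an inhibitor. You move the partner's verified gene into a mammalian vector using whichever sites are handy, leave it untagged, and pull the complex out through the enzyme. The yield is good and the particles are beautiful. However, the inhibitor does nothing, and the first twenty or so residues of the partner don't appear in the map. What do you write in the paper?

Your first instinct is probably to write that the terminus is flexible and the inhibitor doesn't act directly. But could you tell a mobile terminus from an absent one? The map can't. Those handy sites may have brought along a few extra bases, which can apparently send ribosomes to a later methionine. Most of your partner protein may be short, and because you pulled on the enzyme, nothing selected against it.

So first, look for early in-frame methionines. Multiply the number of residues skipped by 0.11 kilodaltons. Skipping ten costs you only 1.1, which is easy to overlook.

Second, and make this a habit, get rid of the inherited bases. Choose another site, or design a forward primer with a clamp, the cloning site, a Kozak element, the beginning of the gene and nothing else.

Third, leave the protein's beginning alone. Don't tag it, and don't swap residue two for alanine to please the Kozak consensus, because that alone can cripple regulation.

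Fourth, make the short protein on purpose, starting at the internal methionine. Read both plasmids from the promoter through the downstream junction.

Fifth comes the crucial comparison. Put the purified complexes in neighboring lanes of a gel that separates one to two kilodaltons. You want a single band sitting above the short one. If they line up, or you see two, suspect truncation, and don't assume the darker band is right. Mass spectrometry or N-terminal sequencing will settle it.

Sixth, measure specific activity and inhibitor curves for enzyme alone, intact complex and short complex. If you can't tell them apart, go back to the construct before booking the microscope.

I should say that the evidence here is slim, and downstream initiation hasn't been shown directly. Plenty of leaders do no harm, and length alone isn't a known cause. But a primer costs far less than a wrong conclusion.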